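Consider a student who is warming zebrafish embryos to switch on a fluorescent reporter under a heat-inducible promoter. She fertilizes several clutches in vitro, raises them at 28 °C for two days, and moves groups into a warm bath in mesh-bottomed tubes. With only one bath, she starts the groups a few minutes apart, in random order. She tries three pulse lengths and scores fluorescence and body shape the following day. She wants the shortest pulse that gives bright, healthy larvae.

These embryos are two days old when they meet the heat, and that settles whether the staggered starts matter.

You may remember that a few minutes matter greatly when we heat a newly fertilized egg to double its genome. There, the whole animal is one cell passing through one stage at a time. It tolerates heat best around 18 minutes, between pronuclear fusion and first prophase, and noticeably worse just before or after. A queue for the bath could then change survival, and counting doubled embryos would not warn you.

Our student's embryos passed that point long ago. They have many thousands of cells that no longer divide in step, and waiting a few minutes leaves them at effectively the same developmental stage. She has no reason to stain pronuclei or scan start times.

She should therefore do the ordinary analysis. For each pulse length, she divides the number of bright, normally shaped larvae by the number treated, compares within clutches, and takes the shortest pulse that reliably meets her needs.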